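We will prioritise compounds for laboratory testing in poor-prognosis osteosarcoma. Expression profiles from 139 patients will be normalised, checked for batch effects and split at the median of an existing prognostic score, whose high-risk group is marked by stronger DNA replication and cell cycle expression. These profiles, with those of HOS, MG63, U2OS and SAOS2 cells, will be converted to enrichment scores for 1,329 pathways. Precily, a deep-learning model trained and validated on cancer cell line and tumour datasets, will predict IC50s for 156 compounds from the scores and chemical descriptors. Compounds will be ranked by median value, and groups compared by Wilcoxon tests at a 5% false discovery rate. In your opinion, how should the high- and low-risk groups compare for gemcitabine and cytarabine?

Gemcitabine and cytarabine are nucleoside analogues that act mainly during S phase. Both are activated by deoxycytidine kinase and incorporated into newly made DNA, and gemcitabine also inhibits ribonucleotide reductase. Rapidly replicating cell lines tend to be more sensitive to them, so a model trained on drug screens should associate high replication and cell cycle scores with lower IC50s. Poor prognosis does not itself imply resistance in such an assay.

One possible complication is that proliferating tumours also express more ribonucleotide reductase, while cytidine deaminase, SAMHD1 or poor nucleoside uptake can confer resistance. To reverse the prediction, these features would have to differ consistently between groups and outweigh the proliferation signal. Individual genes are diluted within pathway scores, whereas replication is represented by many overlapping pathways, so reversal is unlikely.

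Another is that bulk tumours contain stromal and immune cells absent from cultured lines, and the model's output depends heavily on compound identity. This may compress differences between patients and makes absolute IC50s uncertain. However, the chemical descriptors are constant within each drug's comparison, and the replication contrast is already known to be present in these bulk profiles. The size of the difference is therefore more doubtful than its direction.

The high-risk group should have lower predicted IC50s for both gemcitabine and cytarabine, probably with modest shifts and overlapping distributions. With about 70 patients per group, a shift of roughly half a standard deviation or more has a reasonable chance of passing the false discovery threshold. Both drugs would be sensible candidates for testing in the four cell lines, although their agreement would largely reflect one shared proliferation signal and would not establish clinical benefit.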